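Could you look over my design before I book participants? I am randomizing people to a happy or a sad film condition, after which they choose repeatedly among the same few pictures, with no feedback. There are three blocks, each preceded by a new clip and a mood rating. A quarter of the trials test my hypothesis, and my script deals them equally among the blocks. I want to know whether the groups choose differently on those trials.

Move all the hypothesis trials into block one. New clips can keep shifting ratings while their influence on choices shrinks sharply, so your even split may lose a third to a half of the effect.

Keep only essential fillers early, and accept that secondary trials run later may understate mood effects. Any critical overflow should open block two, with items counterbalanced across blocks.

To cost a schedule, calculate R = Σ w_b × λ^(b−1), where w_b is block b's share of critical trials and λ is the fraction of the effect retained per block. Sample size scales roughly as 1/R². Assuming λ between 0.45 and 0.7, equal thirds need about two to three times as many people for the same number of critical trials.

Preregister the first-block group contrast as your primary test. Evidence for the decline is limited, so pilot the task and plot the group difference in choices by block and by position within blocks. Ratings cannot answer this question. If the choice effect holds steady, spreading the trials is fine.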